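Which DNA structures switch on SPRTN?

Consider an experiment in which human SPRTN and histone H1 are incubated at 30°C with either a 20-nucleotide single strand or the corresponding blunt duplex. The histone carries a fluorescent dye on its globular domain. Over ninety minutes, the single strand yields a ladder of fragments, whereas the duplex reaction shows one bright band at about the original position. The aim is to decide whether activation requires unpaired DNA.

That bright band may already be cleaved. Short blunt duplexes do activate SPRTN in vitro, but mainly to trim about 2 kDa from H1's C-terminus. The remainder keeps its internal dye and runs almost like intact histone.

Move the dye to a cysteine at the very C-terminus, remove unreacted dye, and look for the released peptide. Use a Tris-Tricine gel, stop before the front runs off, and scan the whole lane unstained. A tiny product that accumulates above the no-DNA and no-enzyme controls demonstrates activation, even without a ladder.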